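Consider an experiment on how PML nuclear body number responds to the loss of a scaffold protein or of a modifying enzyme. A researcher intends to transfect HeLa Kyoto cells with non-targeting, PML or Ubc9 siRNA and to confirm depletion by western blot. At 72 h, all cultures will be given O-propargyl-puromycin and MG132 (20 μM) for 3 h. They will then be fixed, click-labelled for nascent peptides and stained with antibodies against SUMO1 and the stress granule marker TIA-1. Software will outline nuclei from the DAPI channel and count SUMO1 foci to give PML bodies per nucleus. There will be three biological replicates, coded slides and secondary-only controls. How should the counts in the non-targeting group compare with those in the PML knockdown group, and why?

Your count depends on SUMO1 reaching PML bodies and staying visible there, so it helps to follow that route. Ubc9 attaches SUMO1 to PML and partners such as Sp100, and the PML scaffold concentrates these conjugates into bright foci. Much of the remaining SUMO1 is diffuse in the nucleoplasm or attached to RanGAP1 at the nuclear rim. After PML knockdown, the cell still has SUMO1 but has lost its main nuclear gathering place.

One concern is that the drugs could draw SUMO1 away, leaving real bodies uncounted. O-propargyl-puromycin releases truncated peptides, and MG132 prevents their degradation, which increases demand for SUMO conjugation. To erase the difference, however, most control bodies would have to fall below the detection threshold. That is unlikely in three hours, because proteasome inhibition tends to retain SUMO conjugates at PML bodies, and nuclear misfolded peptides collect there too. Conjugated SUMO1 is then held by fixation and should remain detectable after ordinary click labelling.

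The opposite concern is that SUMO1 could gather somewhere else and be counted as a body. Under proteasome inhibition, some can accumulate in nucleolar or other PML-independent deposits, which fall inside the DAPI mask. Stress granules are cytoplasmic and are largely excluded. The extra nuclear foci would have to replace the roughly ten to twenty bodies of a typical nucleus, and do so preferentially in the knockdown. More probably they will add a background to both groups and narrow the fold difference.

You should therefore see clearly more SUMO1 foci per nucleus in the non-targeting group than in the PML knockdown, because PML is the scaffold needed to build the bodies. Expect the knockdown count to stay above zero, owing to incompletely depleted cells and PML-independent foci. A PML co-stain on a spare coverslip would show how many of those remaining foci are true bodies.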